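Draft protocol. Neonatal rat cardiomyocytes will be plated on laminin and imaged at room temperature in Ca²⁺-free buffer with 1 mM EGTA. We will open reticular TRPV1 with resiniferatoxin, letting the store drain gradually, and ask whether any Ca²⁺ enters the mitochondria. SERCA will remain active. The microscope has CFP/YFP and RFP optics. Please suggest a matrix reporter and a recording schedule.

Comments. The source you want to follow is a trickle, and a pump is working against it. When removal nearly keeps pace with supply, the level downstream hardly moves, and a detector built for surges can read flat throughout.

Here SERCA will recapture much of what TRPV1 releases, so matrix Ca²⁺ may stay close to its resting 0.1 µM. With the wrong reporter, you would conclude that none arrives.

In H9c2 cells, this rise escapes the ratiometric sensor 4mtD3cpv, even though it reports ATP responses, whereas mito-R-GECO1 detects it. Tighter binding is probably part of the reason (Kd about 0.14 versus 0.6 µM). Primary myocytes may differ, so treat the first run as a pilot.

1. Express mito-R-GECO1, allowing 48 hours before imaging.
2. Titrate resiniferatoxin against an ER sensor to confirm release. Go up to 10 µM, since the intracellular channel may need that much.
3. Image every 5 seconds through a baseline and the first several minutes of agonist. Do not preincubate, because in H9c2 cells the rise becomes a fall by 30 minutes.
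4. Finish with 1 µM ionomycin to check that the sensor responds.
5. Compare each cell's fractional change in fluorescence with time-matched vehicle, checking matrix pH in parallel because alkalinization can also brighten this reporter.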